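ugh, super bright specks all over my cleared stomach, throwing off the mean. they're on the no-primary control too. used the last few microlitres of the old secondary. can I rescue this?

Yes, probably from the images you already have. Specks on the no-primary control, after using the bottom of an old tube, are most likely secondary aggregates. Check an unstained channel: aggregates should appear only in the secondary's channel, whereas autofluorescent food or blood usually shows in several.

Mask them by brightness, size and roundness in Fiji or Imaris, using the control to set the limits. Expand the mask by a pixel or two and exclude those voxels from the measurement, since setting them to zero drags the mean down. Apply the same rule to every sample and check that real cells or varicosities survive. If they overlap too much, train an ilastik classifier. The median within your labelled structures is a useful cross-check, but don't simply subtract the control mean, because speck load varies.

If they're mainly on the surface, excluding a thin outer shell is easier, provided it spares the layer you need. If they swamp the signal, return the tissue to buffer and wash for two or three days at 37°C in PBS with 0.2% Tween and 10 µg/ml heparin. Aggregates often stay put, though, so you may need a spare piece.

Spin the replacement secondary at about 15,000 g for ten minutes, pipette from the top, and pass the diluted solution through a low-binding 0.22 µm filter.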